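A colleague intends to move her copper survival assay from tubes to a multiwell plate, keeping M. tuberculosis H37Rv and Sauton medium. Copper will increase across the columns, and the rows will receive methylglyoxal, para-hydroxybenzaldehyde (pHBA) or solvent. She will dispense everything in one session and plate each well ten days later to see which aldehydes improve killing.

The layout is fine, but the dispensing needs two sessions. pHBA sensitizes when it precedes copper, whereas in practice it looks protective when the two arrive together. Her plate could therefore dismiss a working compound. Moving everything earlier would only shift the problem, because hands-on experience is that methylglyoxal pretreatment increases survival.

She should give the pHBA rows 1.2 mM on the first day. After 24 hours, she should dispense copper and give the methylglyoxal rows a freshly diluted, nontoxic dose, keeping controls time-matched. Any aldehyde she adds later should get rows for both timings.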